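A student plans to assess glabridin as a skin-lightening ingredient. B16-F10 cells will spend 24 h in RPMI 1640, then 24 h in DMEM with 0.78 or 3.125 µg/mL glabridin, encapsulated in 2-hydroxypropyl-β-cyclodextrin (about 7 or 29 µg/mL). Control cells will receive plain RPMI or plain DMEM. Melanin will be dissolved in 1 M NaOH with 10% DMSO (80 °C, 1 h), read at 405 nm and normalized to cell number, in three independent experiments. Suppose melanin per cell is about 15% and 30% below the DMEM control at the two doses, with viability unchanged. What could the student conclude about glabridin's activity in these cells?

Let's begin with what the melanin assay assumes. It suits cells rich in dark pigment that dissolves in hot alkali and dominates absorbance at 405 nm. B16-F10 cells are standard material for it, and moving them from RPMI to DMEM, which has roughly three to four times as much tyrosine, encourages pigmentation. Plain DMEM is therefore our proper comparator, while RPMI shows how much pigment the switch induced. Glabridin absorbs mainly in the ultraviolet, and any coloured oxidation products left in the pellet would raise the reading, so they could not create this decrease.

We should also consider the cyclodextrin, because our controls lack it and it can extract membrane cholesterol or bind aromatic molecules. At a molecular weight of roughly 1,400, however, 29 µg/mL is only about 20 µM. Substantial cholesterol extraction generally takes millimolar concentrations, some fifty times higher or more. Nor could 20 µM of a weak binder deplete roughly 400 µM tyrosine. A carrier-only well would be a tidy addition, but the carrier is very unlikely to explain a 30% fall.

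Finally, we rely on retained pigment reflecting production, although these cells also release melanin. Increased export would have to remove nearly a third of their pigment to explain the top dose. Reduced synthesis is much likelier, since glabridin is an established tyrosinase inhibitor and our doses, about 2.4 and 9.6 µM, are plausible for that action. Unchanged viability and normalization to cell number also rule against simple cell loss.

The student can conclude that glabridin, delivered in this complex, lowers melanin content in DMEM-stimulated B16-F10 cells by about 15% and 30%, in a dose-related way and without detectable toxicity. That supports further work on it as a lightening ingredient, although it does not itself establish the mechanism, a benefit from encapsulation, or efficacy in human skin.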